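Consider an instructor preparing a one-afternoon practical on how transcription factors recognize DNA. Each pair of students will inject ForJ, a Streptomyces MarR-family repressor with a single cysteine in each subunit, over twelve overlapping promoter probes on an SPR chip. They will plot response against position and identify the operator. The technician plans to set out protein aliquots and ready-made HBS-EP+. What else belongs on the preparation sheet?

A binding profile reflects the protein's oxidation state as well as the DNA sequence. Oxidized ForJ can be expected to give strong signals along the entire promoter, and its specific sites emerge only with reductant. Ready-made HBS-EP+ has none, so the class could wrongly learn that this repressor ignores sequence.

The sheet should call for 1 mM DTT, added that day to the running buffer and the protein diluent. Any pair seeing twelve positives should compare one protein batch with and without fresh DTT before interpreting the plot. Students then locate the operator from the DTT profile.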